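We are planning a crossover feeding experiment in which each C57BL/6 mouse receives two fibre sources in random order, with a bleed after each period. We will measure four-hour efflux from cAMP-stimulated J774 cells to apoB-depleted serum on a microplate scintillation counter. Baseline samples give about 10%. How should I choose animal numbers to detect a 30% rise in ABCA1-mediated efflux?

Plan to detect roughly 0.3 percentage points. Taking 30% of your total would suggest 3 points and leave you badly underpowered. Although ABCA1 contributes substantially with human serum, it probably supplies just 1 point of your 10, within a range of 0-2.

That estimate comes from one laboratory, so check it by piloting repeat bleeds on stimulated and unstimulated cells, at least in triplicate. After correcting each condition for its serum-free blank, subtract unstimulated from stimulated efflux. Base your paired power calculation on how much that difference varies within mice.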